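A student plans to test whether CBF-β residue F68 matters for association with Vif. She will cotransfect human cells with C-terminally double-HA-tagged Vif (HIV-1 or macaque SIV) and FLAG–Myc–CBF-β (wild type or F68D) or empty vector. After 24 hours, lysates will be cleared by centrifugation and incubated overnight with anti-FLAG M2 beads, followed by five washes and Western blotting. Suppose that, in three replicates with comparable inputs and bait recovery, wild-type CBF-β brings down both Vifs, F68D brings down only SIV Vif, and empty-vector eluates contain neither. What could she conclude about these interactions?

To give a band, Vif has to be expressed, stay soluble through clearing, bind the bait and survive five washes. The first place she could lose it is before the beads are added, because HIV-1 Vif without CBF-β support can be degraded or end up in the pellet. That would have to remove most of the available Vif to explain a blank lane. Comparable inputs, taken as usual from the cleared lysate, show that it didn't, and comparable bait recovery shows that F68D reached the eluate.

At capture, Vif might ride along through its double-HA tag or stick to the resin. The empty-vector eluates exclude appreciable binding to the beads or M2 antibody. Tag binding to bait-loaded beads doesn't fit either: both Vifs carry the same tag, yet the same F68D bait recovers one and leaves the other. The discrimination follows the Vif sequence. Retained SIV Vif binding also argues strongly against F68D being grossly misfolded.

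During the overnight incubation and washes, complexes can form or dissociate, so a weakened interaction could be lost in the discarded liquid. That could turn a substantial reduction into an apparently complete loss, but the wild-type complex survives the same handling, so the difference remains real. It simply means that she can't read affinities from the bands or claim that no binding remains in cells.

She can conclude that both Vifs associate with CBF-β, and that F68D selectively disrupts association with HIV-1 Vif while preserving detectable association with macaque SIV Vif. This supports a role for F68 in the HIV-1 interaction and shows that the two Vifs differ in their requirements at that position. Co-immunoprecipitation alone doesn't establish direct contact with F68 or wholly separate binding sites. If she wants to distinguish loss of the aromatic side chain from introduction of a negative charge, F68A would be a useful next mutant.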